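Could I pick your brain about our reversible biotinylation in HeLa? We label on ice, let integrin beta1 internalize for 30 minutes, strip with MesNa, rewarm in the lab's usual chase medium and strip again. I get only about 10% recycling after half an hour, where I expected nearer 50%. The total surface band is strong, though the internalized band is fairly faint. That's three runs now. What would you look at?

I'd first check what's in that chase medium. Beta1 recycling in HeLa is strongly stimulated by serum, so plain DMEM or DMEM with BSA could explain 10%.

- Compare your usual medium with fresh medium containing 10 to 20% serum, prewarmed to 37°C and free of primaquine, which blocks recycling.
- Incomplete stripping comes next, because leftover surface label could be much of your faint band. A plate kept on ice and stripped should give under a tenth of the internalized signal. Otherwise, use three 15 minute rounds of fresh 50 mM MesNa at pH 8.6, then quench with 20 mM iodoacetamide.
- Recycled integrin may be going back inside before the second strip. Sample at 5, 15 and 30 minutes, looking for an early dip or plateau.
- The band may be too faint to measure a loss reliably. It should be well below total surface, but try doubling the input, and keep reducing agents out until after the pulldown.

One run with both media and the ice control should separate the main suspects. Include a chased plate without the second strip, and calculate recycling against that to correct for degradation. If the signal remains marginal, switch to a capture ELISA with anti-beta1 and streptavidin-HRP.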